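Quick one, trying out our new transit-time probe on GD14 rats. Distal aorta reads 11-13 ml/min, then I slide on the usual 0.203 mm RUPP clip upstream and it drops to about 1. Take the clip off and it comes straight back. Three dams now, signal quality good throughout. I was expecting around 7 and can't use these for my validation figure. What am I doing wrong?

Probably nothing. The usual 0.203 mm clip nearly occludes the aorta on placement, leaving very little lumen in a vessel well over a millimeter wide. An immediate fall of about 90% is what I'd expect, and a reversible drop in three dams with good signal quality is most likely real.

I suspect your 7 comes from the often quoted 40% reduction in RUPP. That doesn't describe distal aortic flow seconds after clipping. Perfusion pressure is a different quantity, and milder tissue flow deficits days later probably reflect compensation through collaterals. The uterus also has an ovarian supply, whereas much of what your probe sees is headed for the hindquarters.

To confirm it, I'd do these checks in order:

1. Check zero on the next dam. Briefly occlude the aorta completely with the probe in place. If the reading falls from about 1 to zero, you have real residual flow. If it stays put, you're reading offset and the clip may be occluding the vessel. Compare it with the probe's specified offset, which matters at flows this low.

2. Measure the clip with a feeler gauge, especially if you used the same one in all three. Silver closes easily, and a small error has a large effect. Reset or replace it if needed, and seat it without trapping fat or twisting the aorta.

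3. Move the probe a little farther downstream, if there's room, and renew the gel. An unchanged reading argues against disturbed flow from the clip. Record for 10 to 15 minutes at steady temperature and anesthesia to see whether it settles.

If those pass, use the data, including these three dams. Plot baseline, clipped and released flow for each, labeled as acute distal aortic flow. For independent validation of the probe, compare it with timed collection through an excised vessel or compatible tubing.

For conventional RUPP, keep your clip and report the restriction as severe. If you need an acute fall of 35 to 40%, start near 0.43 mm. That size is approximate, so have 0.38 and 0.48 mm ready and calibrate with your probe. Widening changes the model and may not give the same hypertension. Judge the RUPP itself by GD19 pressure and fetal weight, adding uterine Doppler or microspheres if you need perfusion.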